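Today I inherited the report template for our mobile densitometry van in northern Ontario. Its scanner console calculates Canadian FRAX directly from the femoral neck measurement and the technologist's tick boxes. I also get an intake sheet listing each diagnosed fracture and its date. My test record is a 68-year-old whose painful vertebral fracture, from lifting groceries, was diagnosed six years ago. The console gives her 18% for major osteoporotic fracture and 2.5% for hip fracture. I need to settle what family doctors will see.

The console only knows that she broke something. Even with density included, it underestimates risk after clinical vertebral or repeated fractures, so my template needs the intake sheet.

For qualifying low-trauma fractures over two years old, I'll multiply major risk by 1.3, once, for either a clinical vertebral fracture or at least two fractures. Only the latter also multiplies hip risk by 1.7. An isolated hip fracture changes nothing.

She therefore gets 23.4%, above the 20% threshold, while hip stays at 2.5%. I'll show both versions, since the factors are only internally validated.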